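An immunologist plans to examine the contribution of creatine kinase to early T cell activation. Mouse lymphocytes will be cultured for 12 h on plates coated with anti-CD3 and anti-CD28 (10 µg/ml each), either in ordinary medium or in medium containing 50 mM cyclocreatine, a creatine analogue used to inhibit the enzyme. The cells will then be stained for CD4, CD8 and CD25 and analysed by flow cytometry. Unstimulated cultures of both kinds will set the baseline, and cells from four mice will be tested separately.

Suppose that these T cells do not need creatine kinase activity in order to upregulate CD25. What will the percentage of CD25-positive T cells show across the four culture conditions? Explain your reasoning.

Most resting mouse T cells lack CD25, the α chain of the IL-2 receptor. The main exception is regulatory T cells, which make up roughly 5–10% of CD4 cells. Engaging CD3 and CD28 activates NFAT, NF-κB and AP-1, which induce CD25 within hours. Plates coated with 10 µg/ml of each antibody provide a strong stimulus, so most T cells should be positive by 12 h. This is before the first division, so any effect of the drug on proliferation will not alter the percentages.

If this response does not need creatine kinase, interfering with the enzyme should leave it intact. The remaining question is whether 50 mM cyclocreatine would suppress it by another route. The compound adds about 50 mOsm to a medium of roughly 300 mOsm, a moderate rise that lymphocytes generally tolerate over this period. The readout is also forgiving, because a strongly stimulated cell that makes somewhat less CD25 still counts as positive. Nonspecific stress would have to be substantial to abolish the response. A small reduction is possible at this dose, but it would not by itself demonstrate a requirement for the enzyme.

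Cyclocreatine supplies no antigen receptor signal, so it should not induce CD25 in resting cells. The four mice will differ somewhat in their absolute responses, and treated and untreated cultures should therefore be compared within each mouse.

Both unstimulated cultures should show a similar low baseline, roughly 5–10% of CD4 cells and very few CD8 cells. Both stimulated cultures should show a large rise, probably to a majority of each subset, with about the same percentage of CD25-positive cells in cyclocreatine as in ordinary medium.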